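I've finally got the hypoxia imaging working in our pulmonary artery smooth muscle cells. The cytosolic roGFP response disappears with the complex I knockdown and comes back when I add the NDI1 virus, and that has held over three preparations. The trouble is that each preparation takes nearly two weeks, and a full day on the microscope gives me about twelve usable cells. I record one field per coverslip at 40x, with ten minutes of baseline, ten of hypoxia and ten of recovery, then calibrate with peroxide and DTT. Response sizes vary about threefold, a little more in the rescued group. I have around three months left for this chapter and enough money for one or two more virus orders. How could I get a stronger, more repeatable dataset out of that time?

Your result already repeats, and threefold variation is unsurprising in primary cells. I would spend the time on more cells per run and four or five more independent preparations.

- Switch to a high-aperture 20x objective with 2 × 2 binning for about four times the area. With a motorized stage, visit four to six fields every 30 seconds. Check on one coverslip that the response remains clear.
- Start preparations weekly so they overlap, and run all groups each day in randomized order.
- Buy one large virus lot, freeze single-use aliquots and titrate once, since uneven NDI1 expression probably explains the extra scatter. Use the second order for a matched control virus if you lack one.
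- If that order is free, buy matrix-targeted roGFP and compare control and rescued cells on a few separate coverslips. NDI1 faces the matrix and, in glomus cells, can turn the hypoxic fall in matrix ROS into a rise. Your cells may differ, but a restored cytosolic response could hide a changed source.
- Keep the calibration and report the change in fractional oxidation. Trim the baseline to five minutes if it is stable.
- Measure chamber oxygen daily, because inconsistent hypoxia adds avoidable variation.

Allow two weeks for adjustments, seven for collection and three for analysis and mishaps. Set exclusion rules now, and analyze preparation means or use a mixed model, since cells are not independent replicates. If 20x proves too dim, stay at 40x and plate more densely.

Save a sister coverslip from every preparation to verify knockdown and NDI1 expression, so you can explain an odd week without repeating it.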